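A protein chemist would naturally assume that acetone just precipitates protein. Yet histones precipitated from basic detergent buffer can come back with extra mass peaks that look like biological variants. The base probably converts some acetone into compounds that attach to the protein.

A synthetic chemist, likewise, expects base just to drive a coupling. But heat amino ester derivatives with plenty of it to make a sulfamide, and one stereoisomer can become a mixture, probably because protons come off the stereocentres and return on either face. In both laboratories, a trusted ingredient changes the molecule before anyone looks at it.

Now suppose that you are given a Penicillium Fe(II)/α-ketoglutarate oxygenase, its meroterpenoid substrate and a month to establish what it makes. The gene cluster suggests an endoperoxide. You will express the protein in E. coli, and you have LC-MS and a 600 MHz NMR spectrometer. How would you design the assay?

Ask which trusted ingredient could react with that product. Standard recipes include 50–100 µM Fe(II), far more than the enzyme binds, with ascorbate to keep it reduced. That spare iron is your acetone or your base, and it probably splits the O–O bond and sets off rearrangement. The direct evidence is modest, though the chemistry is familiar. As with the sulfamide, the mass stays the same, so you could spend your month characterising an isomer and credit the enzyme with making it.

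You can't abandon iron as you could acetone, because the enzyme needs it. But the protein can arrive carrying enough. So purify without chelators and start with no added iron, using 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate. Put 100 µM FeSO₄ in a parallel reaction only, quench without acid, and watch for one peak replacing another at the same mass. If the unsupplemented enzyme is inactive, try titrating iron up to about one equivalent.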